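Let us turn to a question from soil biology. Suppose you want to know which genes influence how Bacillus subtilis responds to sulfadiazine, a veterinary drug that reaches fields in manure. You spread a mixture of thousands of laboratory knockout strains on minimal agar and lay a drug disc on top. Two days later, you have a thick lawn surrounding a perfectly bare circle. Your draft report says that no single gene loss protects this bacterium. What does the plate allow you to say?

So far, it allows you to say very little. Think about where that lawn grew. It grew far from the disc, where there was hardly any drug, so it tells you nothing about the pace of growth within the circle. A mutant in there may be resistant enough to divide, yet so hampered that you will not see it for days. Even a strain that grows normally on plain agar can behave this way.

In E. coli, sulfonamide plates need about a week, whereas two days generally does for other drug classes. Sulfadiazine is a sulfonamide, so write "inconclusive" and plan to wait. We cannot assume the same timing in Bacillus, which means you must measure it.

Set up library plates and parent-only plates together, keep them from drying, and follow them for at least seven days. Each day, subtract the parent count inside the circle from the library count. That corrects for spontaneous mutants and weakening drug. When the difference stops rising, pick and sequence, and pursue genes that turn up in two or more colonies. If nothing ever appears, report only that you detected no resistance under those conditions.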